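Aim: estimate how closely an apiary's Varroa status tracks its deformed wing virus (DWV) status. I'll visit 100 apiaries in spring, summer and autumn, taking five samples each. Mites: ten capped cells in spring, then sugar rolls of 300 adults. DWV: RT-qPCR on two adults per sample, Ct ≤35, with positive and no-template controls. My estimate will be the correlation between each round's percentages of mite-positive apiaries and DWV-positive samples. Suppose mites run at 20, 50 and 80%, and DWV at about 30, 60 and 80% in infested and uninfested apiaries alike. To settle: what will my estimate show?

Although 1,500 samples are collected, the correlation uses only three points: (20, 30), (50, 60) and (80, 80). Mite deviations from the mean are −30, 0 and 30, and DWV deviations are about −27, 3 and 23. The cross-products sum to 1,500, against a denominator of about 1,510, giving r ≈ 0.99.

The first risk is that this measures season. Within any round, infested and uninfested apiaries have the same DWV prevalence, so the apiary-level association is zero. Pooling discards that comparison and retains only the shared rise. Sampling error, roughly two to five percentage points per total even with clustering, is far too small to disturb rises of 50 to 60 points.

The second risk is changing mite detection. At an illustrative 2% infestation, 50 spring cells would reveal mites about 64% of the time, whereas 1,500 adults would almost always do so. Brood concentrates mites, narrowing that gap, but the switch could still exaggerate the seasonal rise. It would scarcely alter the correlation, since almost any two steadily rising three-point series correlate strongly.

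The estimate will therefore be about +0.99, misleadingly suggesting close tracking when mite status says nothing about an apiary's DWV status within a season. The appropriate analysis compares DWV positivity between infested and uninfested apiaries within each round, or uses a logistic model with season as a fixed effect and apiary as a random effect. Under the stated supposition, that gives a difference near zero and an odds ratio near 1.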